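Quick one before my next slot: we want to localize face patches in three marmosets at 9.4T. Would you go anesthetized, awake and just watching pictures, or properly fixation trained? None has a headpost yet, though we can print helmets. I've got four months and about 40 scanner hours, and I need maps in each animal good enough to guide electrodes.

I'd go awake and just watching pictures, in printed helmets, with an eye camera. Marmosets look at faces spontaneously, and passive viewing has localized their face patches. Anesthesia weakens responses, especially anteriorly, while proper fixation training could consume most of your four months.

In month one, take an anesthetized anatomical scan of each animal, print individual helmets, and spend three weeks acclimating them to restraint and scanner noise. Budget about 4 hours for anatomy, 6 for piloting, 24 for mapping and 6 in reserve. That gives each animal eight one-hour slots, which I'd finish by the end of month three.

Show faces, objects and bodies in 12 to 16 second blocks separated by gray. Use marmoset faces about 5 to 8 degrees across, changing every 500 ms, and match luminance and size across categories. Small rewards for looking help keep them awake, but balance these across conditions because licking causes artifacts. Drowsiness is your main enemy, so keep runs near five minutes and drop blocks with less than about 80% looking.

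Start with gradient-echo EPI at 0.5 to 0.75 mm isotropic, TR 1.5 to 2 seconds and TE 15 to 18 ms, plus reversed phase-encoding images. Check temporal lobe signal in the first pilot, since ear canal dropout and poor lateral coil coverage can hide patches. Contrast faces with objects, and target only peaks that agree within about a millimeter across independent halves of each animal's data.

If motion still spoils an animal's runs after two sessions, refit the helmet, then move to an MRI-compatible headpost. If looking is the problem, try movie clips before adding gaze training. Keep anesthesia for an animal that won't acclimate.

For the electrodes, register each map to an anatomical scan showing a contrast-filled chamber grid or fiducials, and plan a few neighboring penetrations, because registration error can rival the size of a patch.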